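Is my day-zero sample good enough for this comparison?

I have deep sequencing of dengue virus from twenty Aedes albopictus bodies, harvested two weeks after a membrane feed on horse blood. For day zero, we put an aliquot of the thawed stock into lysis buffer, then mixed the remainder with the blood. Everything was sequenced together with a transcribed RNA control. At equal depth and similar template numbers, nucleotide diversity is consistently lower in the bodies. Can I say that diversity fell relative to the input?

Best answer: Yes, that is a reasonable reading. The baseline in these experiments can mislead when it is extracted from the bloodmeal itself. Some batches then show extra low-frequency G>U calls, possibly because blood oxidizes guanine, and the input looks more varied than it was. Your aliquot went into lysis buffer before any blood was added, so it cannot have picked up damage that way.

Go ahead with the standard analysis. Use the transcribed RNA to set your error threshold, and call each sample independently under the same rules. Keep the rare variants that clear that threshold, including G>U. At each position covered adequately in all samples, take one minus the sum of squared allele frequencies, then average across positions. Show all twenty body values against the stock value, with a confidence interval for their mean.

State in your methods that day zero represents the stock used for the feed. You can describe the decline as compatible with a bottleneck or purifying selection, although separating those explanations requires looking at which variants survived.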